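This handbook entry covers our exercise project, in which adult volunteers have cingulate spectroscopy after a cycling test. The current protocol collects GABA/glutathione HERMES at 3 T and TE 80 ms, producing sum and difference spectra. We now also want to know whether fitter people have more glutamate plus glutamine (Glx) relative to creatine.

1. Add same-voxel short-TE PRESS as the primary measure, because neither HERMES estimate dependably reproduces its ordering of volunteers, however rescaled.
2. For completed sessions, designate GABA-difference Glx as exploratory and sum Glx as a sensitivity check. Summing keeps all transients and avoids subtraction, yet typically gives greater relative scatter between people and can make Glx depend on linewidth.
3. Before opening the fitness scores, calculate SD/mean and the linewidth correlation for each estimate, separately by scanner. Laboratories report conflicting findings, so confirm the pattern here.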